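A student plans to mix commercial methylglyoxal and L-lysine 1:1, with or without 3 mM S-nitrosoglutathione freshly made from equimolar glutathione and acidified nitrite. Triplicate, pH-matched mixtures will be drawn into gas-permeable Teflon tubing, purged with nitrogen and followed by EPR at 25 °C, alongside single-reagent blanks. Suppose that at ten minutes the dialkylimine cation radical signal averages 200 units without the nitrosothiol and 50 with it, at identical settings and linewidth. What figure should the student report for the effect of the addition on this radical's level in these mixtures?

With identical settings and linewidth, and the same tubing and filling, EPR amplitude is proportional to radical concentration. The ratio is therefore 50/200, or 0.25, and no absolute spin calibration is needed. Matching the pH removes the main side effect of the acidified preparation, which would otherwise slow the reaction by protonating lysine's amino groups.

One possible concern is that nitrogen purging removes nitric oxide through the Teflon as well as oxygen. This could make the effect smaller than in a sealed vessel, but S-nitrosoglutathione itself is not volatile, and the measurement remains valid for the conditions used. Another is that the preparation carries residual glutathione or nitrite. Equimolar nitrosation is normally close to complete, so a fresh preparation should contain little of either. Any contribution from them would affect the explanation of the decrease, while still counting as an effect of the addition.

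The student should report a 75% decrease in the dialkylimine cation radical level, to one quarter of the control, on adding the 3 mM S-nitrosoglutathione preparation, measured at ten minutes under nitrogen at 25 °C. This figure does not distinguish slower radical formation from faster removal.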